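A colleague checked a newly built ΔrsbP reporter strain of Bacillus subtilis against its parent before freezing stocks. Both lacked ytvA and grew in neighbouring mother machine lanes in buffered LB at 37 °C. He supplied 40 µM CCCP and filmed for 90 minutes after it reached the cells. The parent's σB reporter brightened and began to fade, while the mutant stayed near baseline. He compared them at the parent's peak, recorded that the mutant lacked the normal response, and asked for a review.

The comparison is sound. The question to ask of a short recording with a negative result is whether the stressor had time to act. Had he used 60 µg/ml mycophenolic acid, 90 minutes would have been inadequate. That treatment takes about 190 minutes to give half-maximal fluorescence, so even a normal strain could look unresponsive, and the comparison would belong on the sustained plateau hours later.

He used CCCP, however, which interrupts ATP production directly. At this dose it gives half-maximal signal in about 20 minutes, followed by a brief peak. His parent strain rose and turned down within the recording, confirming that the window covered the response. He also counted from arrival, so tubing delay took nothing from the exposure.

He should finish as usual by subtracting each lineage's baseline from its signal at the parent's peak and reporting the strain means alongside the traces. The flat mutant trace is what loss of RsbP-dependent energy-stress signalling predicts. There is no reason to extend the run, and he can freeze the stocks.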